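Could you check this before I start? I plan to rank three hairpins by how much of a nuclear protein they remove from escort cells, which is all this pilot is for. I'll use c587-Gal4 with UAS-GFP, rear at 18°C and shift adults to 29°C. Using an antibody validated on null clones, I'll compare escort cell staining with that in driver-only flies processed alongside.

Antibody specificity would be most people's first question, and your null clones settle it.

The design does resemble a risky one, in which a visible marker is taken to show the full reach of a treatment. Markers can miss activity that falls below their own threshold. With c587, RNAi depletes cap cells that show no GFP, even after cool rearing, probably because a little Gal4 suffices for silencing. That misleads anyone who treats those cells as normal or assigns a phenotype to escort cells alone.

Your ranking does neither. You measure protein directly in escort cells, against escort cells from other flies, so whatever cap cells lose never enters the calculation. Go ahead as written. Keep imaging settings constant, divide background-subtracted knockdown intensity by the control value, and choose the hairpin that leaves the smallest fraction.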